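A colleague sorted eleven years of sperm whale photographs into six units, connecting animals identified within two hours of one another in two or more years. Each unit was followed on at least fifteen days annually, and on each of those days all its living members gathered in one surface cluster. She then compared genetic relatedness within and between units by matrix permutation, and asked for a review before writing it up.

The analysis can stand. Links accumulated over many years mislead when they join sets that spent much of the record apart, such as gradually merging units or loosely attached matrilines. Here, every unit's full membership clustered together on every observation day, from the first year onward, and every year was well sampled. There is therefore no earlier separation or recurring split for pooling to conceal. She should keep the six units as defined and report the relatedness comparison as planned.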